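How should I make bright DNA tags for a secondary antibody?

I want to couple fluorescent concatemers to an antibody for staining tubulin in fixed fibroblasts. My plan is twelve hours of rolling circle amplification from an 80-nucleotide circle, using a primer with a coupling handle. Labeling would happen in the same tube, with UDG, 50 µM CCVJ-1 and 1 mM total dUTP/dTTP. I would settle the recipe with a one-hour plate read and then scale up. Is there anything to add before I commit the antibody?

Best answer: Extend that plate read to twelve hours, because the mixture that leads after one hour may not lead when you harvest.

This happens when M13mp18 is amplified in solution at 37 °C with your dye and nucleotide concentrations and 20 U/mL UDG. More dUTP means more fluorescence until around 100 minutes, but long reactions are brighter with less than 2%. It can't be taken for granted that an 80-nucleotide circle does the same, so find out before choosing.

1. Make four reactions from one master mix, with dUTP/dTTP at 0/1000, 10/990, 100/900 and 1000/0 µM. These are 0, 1, 10 and 100% dUTP. Use the modified primer you will use for production.
2. Compare possible labeling sites with available dye. If the pool were used up, the three labeled reactions could generate 10, 100 and 1000 µM sites. Your 50 µM dye covers complete consumption only up to 5% dUTP. Untrapped abasic sites might leave the DNA prone to breaking, although that is only a possible contributor to the reversal. The comparison is useful whatever the cause.
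3. Seal the plate and follow fluorescence at your production temperature for all twelve hours, with a fixed gain that leaves room for the signal to grow.
4. Look for a clear rise above the 0% well to confirm labeling.
5. Write down the order at 60 minutes and again at twelve hours. If it holds, keep the early leader. If it changes, take the late leader and stop using one-hour screens for this reaction.

Try a small coupling and stain before using all the antibody, since fluorescence in a well does not measure conjugate performance. The recipe to carry into that coupling is the one that is brightest at twelve hours.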